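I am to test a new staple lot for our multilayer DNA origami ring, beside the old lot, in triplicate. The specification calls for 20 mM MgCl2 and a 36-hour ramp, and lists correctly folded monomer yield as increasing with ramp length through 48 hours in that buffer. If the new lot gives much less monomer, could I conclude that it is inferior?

That is a long treatment, and pressing harder can reduce usable output. Lung organoids pushed hardest to differentiate can become difficult to recover as live cells, for unknown reasons. Origami often finishes folding within hours, after which warmth adds multimers, probably as completed structures associate.

But that loss outweighs the gain only beyond the optimum. This ring, in this buffer, is still gaining correct monomers at 36 hours, so the time is doing useful work. I will run both lots on the specified ramp and compare their monomer bands on one gel. A consistent shortfall would mean that the new lot performs worse.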